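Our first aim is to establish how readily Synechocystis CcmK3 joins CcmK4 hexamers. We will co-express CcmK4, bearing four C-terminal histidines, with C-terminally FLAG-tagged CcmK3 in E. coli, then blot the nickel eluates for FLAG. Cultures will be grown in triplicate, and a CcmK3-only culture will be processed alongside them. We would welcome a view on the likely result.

The familiar objection, that CcmK3 might reach the eluate without any bait, is covered by the CcmK3-only culture.

I am less comfortable that each protein is tried in just one orientation. Whatever is joined to a terminus can disrupt folding or contacts, turning a real activity into an apparent absence. Secretion assays suffer from this: certain bacterial proteins are well expressed but poorly delivered to host cells until the reporter changes ends, possibly because it was covering a signal.

Co-purification is your equivalent of delivery. I expect a weak FLAG band in all three replicates, inviting the mistaken conclusion that CcmK3 barely joins.

For this pair, placement is known to matter. CcmK4 tagged at its C-terminus is apparently proteolysed, and matching tag ends give weaker signals, by an amount and mechanism not yet established. Please transfer the histidines to CcmK4's N-terminus and retain CcmK3's C-terminal FLAG. Add a culture co-expressing His- and FLAG-tagged CcmK4. After confirming that the bait is recovered intact, expect a distinct CcmK3 band, somewhat below that control's signal.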